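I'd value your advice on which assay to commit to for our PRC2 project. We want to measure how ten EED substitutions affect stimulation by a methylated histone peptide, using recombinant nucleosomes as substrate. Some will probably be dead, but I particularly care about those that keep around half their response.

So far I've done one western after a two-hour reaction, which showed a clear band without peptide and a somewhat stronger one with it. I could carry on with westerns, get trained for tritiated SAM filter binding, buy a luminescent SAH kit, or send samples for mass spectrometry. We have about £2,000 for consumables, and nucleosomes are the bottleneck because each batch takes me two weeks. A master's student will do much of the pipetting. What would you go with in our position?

I'd go with tritiated SAM filter binding. It uses little nucleosome and resolves twofold differences that westerns struggle with. Book training now for both of you, and price the label and waste disposal.

Your two-hour reaction may have plateaued, so first run wild type for 5 to 60 minutes, with and without peptide. Start around 20 nM PRC2, 200 nM nucleosomes and 50 µM H3K27me3 peptide in 15 µL. Then compare basal and stimulated rates in the linear range on three days, using one pooled nucleosome batch, and titrate peptide for the intermediate mutants. Include no-nucleosome blanks containing peptide.

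If training is slow or the student can't handle tritium, choose the SAH kit, checking its background carefully. Save mass spectrometry for confirming methylation states in a few mutants.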